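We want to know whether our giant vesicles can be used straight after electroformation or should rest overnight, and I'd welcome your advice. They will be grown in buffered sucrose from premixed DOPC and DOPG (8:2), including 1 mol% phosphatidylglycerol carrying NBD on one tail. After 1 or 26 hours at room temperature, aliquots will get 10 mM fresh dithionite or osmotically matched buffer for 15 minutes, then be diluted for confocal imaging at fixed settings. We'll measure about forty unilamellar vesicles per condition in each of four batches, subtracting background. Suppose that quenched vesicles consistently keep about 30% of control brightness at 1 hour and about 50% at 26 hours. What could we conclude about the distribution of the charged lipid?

I start from what dithionite quenching was developed on: small, intact liposomes that keep the reagent out and whose lipids cross the bilayer slowly. Under those conditions, the surviving fluorescence is the inner leaflet's share. Do these giant vesicles have the same properties?

Fresh vesicles might be leakier than rested ones. To bring a symmetric membrane down to 30%, dithionite would have to destroy 40% of the inner dye in 15 minutes. But this is a fluid bilayer far from its phase transition, its negative charge repels dithionite, and a giant vesicle's low surface-to-volume ratio slows the accumulation of anything entering. Pores should give scattered or nearly dark vesicles, rather than a consistent 30%. The 50% reading also suggests that this composition seals well, so I think leakage is unlikely to explain the difference.

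Could lipid flip outward during treatment? If redistribution takes many hours, little happens in 15 minutes. Flipping fast enough to spoil the assay would also have to slow markedly overnight, and I see no good reason for that at pH values near neutrality.

I also wonder how faithfully the probe follows DOPG. NBD changes the tail's packing and may change the rate of redistribution, but the probe retains the headgroup and charge on which an electric field or electrode surface would act. I would trust the direction of the asymmetry more than its exact size for unlabelled lipid.

I would conclude that the labelled PG is roughly 70% outside and 30% inside at one hour, and about evenly distributed by 26 hours, with DOPG most likely behaving similarly. If you need symmetric membranes, rest them for the tested 26 hours. These two time points do not establish whether a shorter night would suffice.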